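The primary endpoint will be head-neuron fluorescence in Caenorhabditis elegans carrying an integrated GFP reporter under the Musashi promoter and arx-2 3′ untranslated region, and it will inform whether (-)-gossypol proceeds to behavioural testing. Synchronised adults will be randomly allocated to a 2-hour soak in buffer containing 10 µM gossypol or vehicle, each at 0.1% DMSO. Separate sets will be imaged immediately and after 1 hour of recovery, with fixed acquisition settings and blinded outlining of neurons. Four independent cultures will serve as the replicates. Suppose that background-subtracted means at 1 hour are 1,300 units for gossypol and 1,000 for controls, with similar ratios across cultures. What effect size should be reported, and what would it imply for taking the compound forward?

The effect will be reported as a 1.30-fold, or 30%, increase in head-neuron fluorescence over vehicle at 1 hour (300 units), and it will support taking gossypol into behavioural testing. The 95% confidence interval will be calculated from the four culture-level log ratios, with the immediate time point reported separately.

Soaking in DMSO could conceivably shift reporter expression, but both groups receive the same 0.1% for the same two hours, so any such shift is already included in the baseline. To distort the comparison, the solvent would have to interact substantially with gossypol, which is unlikely at a concentration that worms tolerate well. No correction is needed. Random allocation, fixed settings, blinded outlining and agreement across cultures all support attributing the difference to the drug.

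Musashi represses translation through the arx-2 3′ untranslated region, so brighter neurons are the expected result of inhibiting it. The increase will be read as consistent with relief of that repression, and the compound will proceed to memory assays at 10 µM.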